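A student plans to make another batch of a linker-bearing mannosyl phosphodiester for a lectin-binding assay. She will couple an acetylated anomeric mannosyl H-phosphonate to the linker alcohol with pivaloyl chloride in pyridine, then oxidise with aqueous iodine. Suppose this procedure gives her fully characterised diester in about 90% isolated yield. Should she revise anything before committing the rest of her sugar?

Start by accounting for the sugar: about nine-tenths of it is isolated as the right compound.

**1. When would the solvent be a concern in such a coupling?**

Pyridine can become bonded to the anomeric carbon. When the axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate is coupled to octanol and oxidised, the resulting N-glycosyl pyridinium salt can be a major by-product. For that sugar and its close relatives, one starts with the less nucleophilic 2,6-lutidine in both stages.

**2. Could a comparable loss be hiding in her mannose reaction?**

No. Each molecule of adduct would cost a molecule of sugar, and only about a tenth remains to cover every side reaction and all handling losses. Full characterisation confirms that the material she weighs is the diester. There is no room for a major sugar-derived by-product.

**3. How should she run the next batch?**

A base is judged by how much diester it delivers, and hers already delivers nearly all that is possible. She should couple in pyridine, oxidise with aqueous iodine and purify exactly as before.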